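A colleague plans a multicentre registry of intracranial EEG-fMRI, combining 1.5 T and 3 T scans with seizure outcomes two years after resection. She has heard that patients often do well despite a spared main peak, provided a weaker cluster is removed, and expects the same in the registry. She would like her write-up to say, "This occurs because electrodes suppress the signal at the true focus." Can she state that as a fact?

She can offer it only as a possibility. Signal loss near electrodes may push the important activation down the ranking. However, the groups contain different patients having different operations, so larger resections, removal of another map's peak, or chance could also account for the split. Noting whether resected weaker clusters adjoin electrodes is worth trying, but cannot prove artefact, because implantation and surgery both aim at the suspected focus.

The pattern itself can be put plainly. Retrospectively, in adults' confidence-screened maps at 3 T, a spared peak predicts poor outcome when no significant cluster is removed, while outcomes are often good when a weaker one is. Labs' results differ, so she should tabulate both groups by centre and scanner, with one entry per patient and resection size alongside.

Her main analysis should use confident maps, contrast peak removal with removal of no cluster, and leave the partial categories indeterminate. The sentence should read, "Signal loss near electrodes may contribute, although differences between operations or chance could also explain this pattern."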